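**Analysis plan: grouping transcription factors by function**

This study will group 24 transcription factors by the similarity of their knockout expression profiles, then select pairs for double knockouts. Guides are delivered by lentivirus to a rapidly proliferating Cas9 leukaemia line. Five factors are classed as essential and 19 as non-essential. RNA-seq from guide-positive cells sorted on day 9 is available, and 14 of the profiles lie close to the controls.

**Input data.** Clustering will use new, earlier harvests. Responses present on days 3–5 can be lost by day 7, even in sorted cells and for non-essential factors. The existing profiles could therefore group unrelated factors simply because their signals have faded. The 14 flat profiles will be labelled unresolved.

**Timing.** Defaults will be day 4 for non-essential factors and day 2 for essential ones. Because support for fading is limited and varies between laboratories, we will first test several factors on days 2, 3, 4, 5 and 7. We will track frameshifts and the guide-positive fraction relative to Cas9-free cells, and adopt the earliest reproducible time preceding dropout.

**Design.** Each factor will have three separate guides and eight replicates of a few hundred sorted cells, with same-day non-targeting and safe-locus cutting controls.

**Grouping.** We will retain genes with FDR below 0.1 and absolute log2 fold change above 0.2 for any factor. Profiles that agree across guides will be clustered by correlation, and pairs will be chosen from clusters that recur in an independent experiment.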